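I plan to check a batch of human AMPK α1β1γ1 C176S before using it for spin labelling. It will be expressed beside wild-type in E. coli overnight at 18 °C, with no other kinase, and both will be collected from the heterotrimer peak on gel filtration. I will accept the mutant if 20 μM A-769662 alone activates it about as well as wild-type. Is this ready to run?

Most people would ask about aggregates, but collecting the heterotrimer peak deals with those. The weak point is assuming that a conservative replacement changes only the chemistry you care about. One side chain can support several processes, and removing it affects them all. In a bacterial kinase's tail, swapping tyrosine for phenylalanine to prevent phosphorylation can actually mimic it, probably by also breaking a contact between subunits.

You mean to remove a labelling site, but you will also remove the enzyme's ability to phosphorylate its β subunit during expression. Your mutant should fail the test, and you would discard good protein, believing that folding needs the cysteine.

Wild-type leaves E. coli with about 60% of β1-Ser108 phosphorylated, which stabilises the pocket that A-769662 binds. C176S has no detectable pSer108, but is still functional. Cysteine oxidation might explain wild-type's autophosphorylation, though that is untested.

Change the acceptance test. On blots, expect equal total α1 and β1, no pThr172 in either protein, and pSer108 only in wild-type. Then assay the mutant with A-769662 and AMP together, which should activate it synergistically. Finally, treat a portion with CaMKK2 and MgATP, and accept the batch if it then responds to each activator separately.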